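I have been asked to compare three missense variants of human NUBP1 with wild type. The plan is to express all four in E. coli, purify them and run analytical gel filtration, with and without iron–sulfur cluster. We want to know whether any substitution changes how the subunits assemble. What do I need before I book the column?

Above all, I need a real apo baseline. Wild-type NUBP1 can purify entirely as a dimer while colorless and essentially cluster-free, and neither anaerobic purification nor 5 mM DTT prevents that. Strong chelation gives a monomer, which dimerizes on binding cluster. If I compare only fresh preps, I could score a variant as normal without ever testing that switch.

I will split each prep three ways. One part stays untreated. One sits overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid (PDC) and 25 mM MOPS, pH 7.0. The third gets the same incubation with salt replacing PDC at equal ionic strength. All go on the column at one protein concentration in 5 mM DTT.

Where only PDC gives monomer, I have a working apo form, though size cannot certify it metal-free. The variants may behave differently, so any other pattern means checking folding, free thiols and residual metal before I assign anything.

I also need a fifth construct, with both shared C-terminal cysteines changed to alanine. That mutant is a folded monomer, and I will confirm the fold of my batch.

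After removing PDC, I will reconstitute the treated proteins and this control anaerobically, overnight at room temperature, in 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0, with up to a 12-fold excess of FeCl3 and Na2S. Each gets a companion tube without sulfide. If iron alone brings back dimer, I will retest with the cluster donor GLRX3.

Then I must desalt and measure size, iron and sulfide straight away, because the bridging cluster decays over hours even without oxygen. Only slightly more than half of wild type should dimerize. Most of those dimers seem to hold just N-terminal clusters, so I cannot score bridges by brownness.

I will order the double mutant now and compare the variants on sulfide-dependent dimer recovery from their chelated monomers.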